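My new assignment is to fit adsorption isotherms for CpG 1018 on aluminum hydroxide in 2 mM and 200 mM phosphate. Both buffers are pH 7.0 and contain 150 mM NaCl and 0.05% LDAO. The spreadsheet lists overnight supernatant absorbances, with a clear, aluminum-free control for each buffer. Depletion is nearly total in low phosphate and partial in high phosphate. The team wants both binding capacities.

The partial depletion bothers me. That much phosphate turns aluminum hydroxide negative, so it should leave most CpG free. Free CpG can be lost to 0.05% LDAO, probably as a precipitate, even at this pH and salt. Clear controls don't reassure me, because the loss can be invisible. If they lost CpG too, dividing by them could push my estimate either way.

Before fitting, I need aluminum-free tubes in each buffer with zero, antigen-carryover and full LDAO, held and centrifuged like the samples. Against matched blanks, mg/mL = A260/(25.6 × path length in cm). Dividing by the zero-LDAO concentration gives recovery. Labs disagree about this effect, so I must measure it here.

I'll calculate 1 − (supernatant/control) and fit curves only where aluminum-free recovery is complete within error. I'll also measure zeta potential without CpG to check plausibility, though some real binding remains possible.

If we must keep the detergent, I'll try adsorbing CpG in 2 mM phosphate before adding antigen, since binding appears to protect it.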